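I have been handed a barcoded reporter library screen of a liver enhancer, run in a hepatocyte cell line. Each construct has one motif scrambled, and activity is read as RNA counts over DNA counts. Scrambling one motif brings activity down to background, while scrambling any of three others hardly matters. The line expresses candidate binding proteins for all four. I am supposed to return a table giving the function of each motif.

Normally I would label each motif by the sign of its effect, giving one activator and three bystanders. That fails if the essential motif restrains a repressor at one of the others. A repressor that is already restrained can lose its site with no gain in activity, so this library cannot reveal it.

I need three new constructs, each pairing the essential scramble with a quiet one, however odd it feels to mutate a dead enhancer further. I will run them alongside the intact sequence and all singles, normalizing RNA/DNA to shared controls.

For each quiet motif, I will calculate its single minus intact, then the double minus the dead single. Little change in the first with a clear gain in the second means that the quiet motif represses and the essential one blocks it, possibly activating too. Two gains would mean ordinary repression. If nothing rescues, activation is plausible, though an untested repressor remains possible.

For now, the function column will read "unresolved". The eventual labels will belong to motifs until we have separate evidence about the proteins.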